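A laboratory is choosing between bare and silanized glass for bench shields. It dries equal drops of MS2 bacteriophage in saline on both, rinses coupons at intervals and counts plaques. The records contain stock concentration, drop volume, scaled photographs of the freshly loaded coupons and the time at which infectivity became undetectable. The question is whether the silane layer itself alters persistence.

A drop of volume V and concentration C delivers CV infectious units. These dry within the wetted area A, so the starting density is D = CV/A, whatever the coupon's size.

Write survival time as T = f(D, material). On glass, T rises steeply with D: expect a tenfold thinner deposit to last roughly a fifth as long. Different doses at equal D last about equally long.

For equal drops, CV cancels, leaving D₁/D₂ = A₂/A₁. A bead covering a quarter of the area is therefore four times as dense. Both arguments of f have changed, so a longer T cannot be credited to chemistry. Smaller drops do not help, because both footprints shrink by the same factor.

To isolate the material, fix D. Either wet equal areas with equal doses and volumes, or measure A from the photographs and set C = DA/V, reporting the differing doses and drying times. Repeat at D/10 to learn your own density dependence, since evidence beyond glass is thin and drying speed may contribute. Differences in T at equal D then suggest a material effect.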